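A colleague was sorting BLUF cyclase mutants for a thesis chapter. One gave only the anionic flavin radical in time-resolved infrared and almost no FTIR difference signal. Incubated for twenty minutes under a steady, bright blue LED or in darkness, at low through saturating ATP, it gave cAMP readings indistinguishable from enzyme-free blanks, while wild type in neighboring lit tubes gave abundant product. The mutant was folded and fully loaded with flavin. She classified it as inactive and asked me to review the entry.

The twenty minutes under a steady LED are what matter here, because she measured product under the conditions in which hidden activity would appear.

A radical that seems to go nowhere and a faint FTIR difference become misleading when they stand in for an enzyme assay. A poor yield per pulse may still fill a long-lived signaling state during sustained illumination, and molecules that are active before the light comes on contribute nothing to a difference spectrum. With infrared data alone, I would have asked for turnover measurements.

Her incubations already cover both possibilities. Gradual accumulation of active enzyme would have produced cAMP in the lit tubes, and a pre-activated population would have produced it in the dark ones. The ATP range argues against substrate shortage, while the wild-type tubes show that the lamp and detection worked.

I approved the classification without further experiments. The entry can say "no detectable cyclase activity in darkness or continuous blue light," with the usual detection limit, and cite the spectra as consistent with an interrupted photocycle.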